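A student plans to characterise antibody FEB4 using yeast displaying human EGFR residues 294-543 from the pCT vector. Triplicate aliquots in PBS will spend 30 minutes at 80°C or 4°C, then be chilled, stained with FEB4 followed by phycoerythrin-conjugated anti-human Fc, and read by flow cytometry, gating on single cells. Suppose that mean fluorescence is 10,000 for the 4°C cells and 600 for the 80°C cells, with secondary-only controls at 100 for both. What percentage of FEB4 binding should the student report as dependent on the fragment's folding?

The calculation assumes that heating unfolds the fragment while leaving it on the cell, so the first thing to consider is whether the signal could fall because the target has gone. In pCT, the fragment is fused to Aga2p, which is joined by two disulfides to Aga1p, itself covalently anchored in the wall. Releasing it normally takes a reducing agent. Thirty minutes at 80°C in neutral PBS kills the yeast, but leaves the wall and most peptide and disulfide bonds intact, and is a poor setting for yeast proteases. To explain your result, stripping or cleavage would have to remove over nine tenths of the fragment, which is very unlikely. Even losing half would only move the estimate from about 95% to 90%. Staining the C-terminal c-myc tag in parallel would confirm retention cheaply.

The other possibility is that some fragment resists heating or refolds on chilling, helped by its disulfides. That would make you underestimate the dependence on folding, but with only 5% of the signal left, there is little room for it to matter. The matching secondary-only controls also show that heating has not raised that background.

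Subtracting background gives 9,900 for the unheated cells and 500 for the heated cells, so the fraction lost is 1 − 500/9,900. The student should report that about 95% of FEB4 binding depends on folding, as measured by heat denaturation. This indicates a conformational epitope within residues 294–543, and the remaining 5% should not be taken as evidence of a separate linear epitope.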